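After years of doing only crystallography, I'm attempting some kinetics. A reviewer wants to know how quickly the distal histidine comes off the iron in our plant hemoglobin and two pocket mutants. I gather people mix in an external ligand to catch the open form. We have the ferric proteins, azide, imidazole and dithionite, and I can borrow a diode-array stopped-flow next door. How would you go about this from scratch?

I'd reduce the proteins and trap with CO, the standard approach for ferrous hexacoordinate hemoglobins. Azide and imidazole would probe the ferric state, which has different histidine kinetics, so use them if that is the state the reviewer means.

1. Deoxygenate 100 mM phosphate at pH 7, and flush the instrument with dithionite, then anaerobic buffer. Work at 20 °C.
2. Load one syringe with 10 µM heme and 1 to 2 mM fresh dithionite.
3. Load the other with dithionite-containing dilutions of CO-saturated buffer (about 1 mM, prepared in a hood), giving 25 to 500 µM after mixing.
4. Follow the Soret shift from about 425 to 417 nm, average five shots, and fit exponentials. Check that dimming the lamp leaves rates unchanged, since light dissociates CO.
5. Fit kobs = koff × kCO[CO]/(kon + koff + kCO[CO]), where kon and koff describe the histidine. The plateau is koff.

Compare amplitudes with static spectra, because any pentacoordinate fraction may react within the dead time. Without a plateau, report a lower limit or arrange flash photolysis.

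For the ferric state, omit dithionite and try 1 to 200 mM azide and imidazole separately, holding pH and ionic strength constant. A shared plateau supports histidine release as the limiting step, while different plateaus mean ligand binding contributes.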